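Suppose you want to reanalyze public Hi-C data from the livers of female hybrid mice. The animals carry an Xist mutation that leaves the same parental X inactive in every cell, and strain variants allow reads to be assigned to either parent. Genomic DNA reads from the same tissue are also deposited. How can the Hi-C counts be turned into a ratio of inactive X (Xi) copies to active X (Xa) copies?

Begin with what produces a count. The number of read ends assigned to a chromosome is proportional to its copy number, the ends recovered per copy, and the chance of assigning an end to its parent.

Call the counts from the Xi's parent I and those from the Xa's parent A. Then I(X)/A(X) is the copy ratio multiplied by a recovery ratio and an assignment ratio. If the autosomes are balanced, I(genome)/A(genome) estimates the general preference for one parent, giving:

Xi/Xa = [I(X)/A(X)] / [I(genome)/A(genome)].

This equals the copy ratio only if both X chromosomes yield equally many ends per copy. A difference peculiar to the Xi survives the division.

Hi-C ends come from cis pairs, within a chromosome, and trans pairs, between chromosomes. In DNase Hi-C of hybrid mouse fibroblasts, cis pairs break the equal-yield assumption and raise the result by roughly 10–20%. Trans pairs alone put cells with one of each X within a few percent of 1. A reference sample need not cancel the error, since its size can vary between lines. Liver may behave similarly, which you can check without new sequencing.

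1. Keep primary alignments with mapping quality of at least 30, and remove duplicate pairs.
2. Select allele-assigned trans pairs, and count ends by chromosome and parent.
3. Inspect each autosome's allelic ratio for shifts in the baseline.
4. Apply the formula within each library.
5. Apply it again to all pairs, and then to the deposited DNA reads.

If all three values agree, all-pairs counting is adequate for these data. If only the all-pairs value is high, conclude that cis bias is present and report the trans value. If trans pairs and DNA differ, report the DNA value, and treat any imbalance as provisional until karyotyping or X-paint FISH confirms it.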